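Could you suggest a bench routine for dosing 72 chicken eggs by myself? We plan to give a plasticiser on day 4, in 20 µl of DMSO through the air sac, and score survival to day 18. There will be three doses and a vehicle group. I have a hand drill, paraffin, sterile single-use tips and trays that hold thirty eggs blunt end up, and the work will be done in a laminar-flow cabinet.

Infection is most people's fear with drilled eggs, but your cabinet and sterile tips cover that, provided you disinfect the shells.

I would think harder about the trays, which invite you to dose many subjects and leave them in the dosing position. Wherever a concentrated liquid lands beside something delicate, waiting can prolong the exposure, and the first in a batch waits longest.

A day 4 embryo floats at the top of the yolk, so in an upright egg it lies just under the air sac, where it probably meets barely diluted DMSO. Even a few minutes like this reportedly increases mortality, although that comes from bench experience and the size of the effect is unknown. You could lose controls, or blame the plasticiser for killing whichever group stood longest.

So finish each egg before touching another. Set out solutions, labels, molten paraffin and a rack that holds eggs on their sides, and interleave the four groups. Drill one egg, deposit the 20 µl on the inner membrane without piercing it, seal, and lay it down within seconds. Write your notes afterwards, and keep the eggs horizontal in the incubator.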